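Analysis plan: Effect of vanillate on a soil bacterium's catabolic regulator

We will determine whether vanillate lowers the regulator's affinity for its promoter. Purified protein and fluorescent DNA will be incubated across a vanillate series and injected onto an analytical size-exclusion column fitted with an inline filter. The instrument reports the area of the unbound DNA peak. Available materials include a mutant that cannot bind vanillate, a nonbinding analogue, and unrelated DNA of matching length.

Our conclusion will rest on soluble complex and on affinity in cleared solution. Precipitated DNA never reaches the detector, so vanillate could enlarge the unbound peak simply by preventing precipitation. An unresponsive mutant would not exclude this, because solubilization and release both depend on vanillate binding.

1. We will titrate protein against promoter and unrelated DNA. Loss of both without discrete complex peaks will suggest nonspecific aggregation.

2. Using equal DNA inputs, we will integrate unbound DNA (F), discrete complex (C), void-volume material (V), and trailing signal (T). Each will be divided by the total area of a DNA-only injection. Unrecovered DNA is 1 − F − C − V − T. We will avoid within-run percentages, which conceal material left in the vial or filter.

3. We will trace the source of any gain in F. A matching fall in C will make release plausible. Stable C with declining void or unrecovered material will point to solubilization.

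4. We will prepare protein alone and with DNA, each with and without vanillate, for wild type and mutant. We will record cloudiness and pellets, and compare signal in solution before and after centrifugation to detect invisible aggregates.

5. We will run replicate thermophoresis titrations on centrifuged samples with no ligand, saturating vanillate, and the analogue. Substantial losses on spinning would invalidate nominal concentrations, so in that event we will lower protein or adjust salt or detergent and repeat.

6. We will calculate Kd(vanillate)/Kd(no ligand). We will claim weaker binding only if the increase clearly exceeds both replicate uncertainty and the analogue's effect.

Evidence on how often precipitation mimics release is thin. If binding proves specific, recovery is complete, aggregates are absent, and lost complex explains the gain, we will accept the unbound peak as a readout. Unchanged affinity will leave open regulation in cells through other sites or partner proteins.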